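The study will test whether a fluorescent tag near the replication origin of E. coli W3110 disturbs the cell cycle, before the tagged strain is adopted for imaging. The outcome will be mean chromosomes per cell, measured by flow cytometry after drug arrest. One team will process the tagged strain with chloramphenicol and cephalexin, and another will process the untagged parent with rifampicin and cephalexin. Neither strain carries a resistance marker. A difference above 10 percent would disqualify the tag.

**Rationale.** The proposed allocation could disqualify a harmless tag. Chloramphenicol may permit initiation for longer than rifampicin. In MG1655 and AS19 it gives higher counts, sometimes by roughly a quarter, without spoiling the peaks. Reports from different laboratories are mixed, so we will establish what happens in our W3110 and apply no preset correction.

**Preliminary comparison.** Three exponential cultures per strain will each be divided between rifampicin at 300 µg/ml and chloramphenicol at 200 µg/ml. All portions will receive cephalexin at 36 µg/ml and spend at least four hours at 37 °C.

**Sample acceptance.** Samples must show resolved peaks and an origin-to-terminus ratio near one by qPCR.

**Analysis.** We will calculate the difference between drugs in mean chromosome number for each culture. Only if those differences fall within replicate variation will either drug be permitted.

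**Decision.** Otherwise, both teams will use rifampicin, moving together to chloramphenicol if it alone completes runout in both strains. The 10 percent threshold will be applied to that single-drug comparison, with the drug identified in the report.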